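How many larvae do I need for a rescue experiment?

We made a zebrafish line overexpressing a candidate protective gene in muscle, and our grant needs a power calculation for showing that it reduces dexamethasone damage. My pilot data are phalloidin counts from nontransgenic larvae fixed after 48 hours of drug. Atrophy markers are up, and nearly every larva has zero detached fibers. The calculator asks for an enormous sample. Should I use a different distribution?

Get new pilot data first, because your controls have almost no damage for the transgene to prevent. Steroid-weakened fibers can stay attached, probably because larvae seldom swim hard. No distribution will repair that.

At the end of dosing, put awake larvae at 39 °C for 1 hour to drive swimming. Then record deaths, give 0.2 mg/mL tricaine, fix promptly, and score blind. Include vehicle and 28.5 °C controls for both genotypes. The recipe has had little testing, so adjust the duration until treated nontransgenics show mild detachment and vehicle fish stay nearly intact.

Take the resulting proportions with 0, 1–6, and 7 or more detached fibers as your baseline. Specify the smallest rescue worth detecting, simulate tables at increasing sample sizes, and choose the size at which your chi-square or exact test reaches the desired power. Treat 20 per group across three independent experiments as a minimum.

Verify that transgenics swim as much as their siblings during heating, or inactivity could masquerade as rescue. In the grant, define rescue as reduced detachment under heat challenge.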